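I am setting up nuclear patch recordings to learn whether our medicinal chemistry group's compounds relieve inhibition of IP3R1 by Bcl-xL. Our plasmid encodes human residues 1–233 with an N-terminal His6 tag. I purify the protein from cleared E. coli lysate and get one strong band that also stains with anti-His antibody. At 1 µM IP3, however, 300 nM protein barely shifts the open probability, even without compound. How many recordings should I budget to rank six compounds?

Your protein came from the soluble fraction and was identified by its N-terminus, so nothing yet shows that it has its C-terminal anchor. E. coli can clip that tail without an obvious gel shift. Unlike purified Bcl-2, Bcl-xL seems to depend on the anchor to inhibit IP3R1, and extra recordings would not rescue a clipped batch.

First compare the intact mass with that calculated for your tagged construct. If the tail is missing, purify from inclusion bodies or use cell-free synthesis with nanodiscs, then measure again.

Next, test function away from the channel. Mix dye-filled liposomes with 100 nM Bax, 20 nM Bim and roughly 8–500 nM Bcl-xL. Divide each release value by release without Bcl-xL, and expect a good batch to halve it in the low tens of nanomolar. Don't substitute a thermal melt, since losing the anchor can raise stability.

Finally, repeat your patches at 0.1, 0.3 and 1 µM against vehicle. Include a deliberate truncation, because support for the anchor requirement is still slim. Budget the compound recordings from the inhibition and scatter you then see.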